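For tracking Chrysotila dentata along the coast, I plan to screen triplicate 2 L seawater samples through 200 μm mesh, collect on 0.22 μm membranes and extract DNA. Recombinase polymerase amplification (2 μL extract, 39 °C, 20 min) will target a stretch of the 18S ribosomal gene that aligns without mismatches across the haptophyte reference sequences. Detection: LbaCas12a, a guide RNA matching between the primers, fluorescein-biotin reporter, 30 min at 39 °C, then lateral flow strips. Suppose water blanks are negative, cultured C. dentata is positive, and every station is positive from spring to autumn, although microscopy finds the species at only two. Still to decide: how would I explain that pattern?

I'll follow a haptophyte that isn't C. dentata, say an Emiliania or Chrysochromulina cell. Only a few micrometres across, it slips through the mesh, lands on the membrane and is lysed. Even if filtration stresses it, its 18S sequence is unchanged. At 39 °C the primers find perfect matches and copy that sequence within minutes. Cas12a then meets the same guide target that C. dentata offers and cuts the reporter. Because I chose a stretch identical across haptophytes, no step can tell them apart.

Would there be enough such cells? Coastal water commonly holds roughly hundreds to thousands per millilitre. Even 100 per millilitre, extracted into an assumed 100 μL, gives about 4,000 cell equivalents per reaction before losses, which is ample. My blanks and positive culture never test this.

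Could microscopy be missing sparse or unrecognisable C. dentata? At some stations it could, but the strips would be positive either way. Amplicon carryover is less likely with consistently negative blanks.

I would therefore explain the pattern as detection of haptophytes generally, with C. dentata supported only at the two microscopy stations and unresolved elsewhere. Sequencing these amplicons may not help if the whole stretch is conserved. I would redesign against ITS or a variable 28S region, placing discriminating mismatches in the guide's seed next to a TTTV PAM, test against other Chrysotila species and local haptophytes, and rerun the stored extracts.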